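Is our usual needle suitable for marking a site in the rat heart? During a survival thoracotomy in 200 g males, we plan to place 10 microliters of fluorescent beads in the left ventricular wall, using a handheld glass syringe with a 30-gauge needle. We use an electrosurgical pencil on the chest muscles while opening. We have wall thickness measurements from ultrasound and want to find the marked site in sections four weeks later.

Yes. Needles become a particular hazard when energized inside myocardium, as in AV node ablation, because they stick and tear on withdrawal. That job favors a blunt 0.8 mm surface electrode, although labs report mixed outcomes and you would need to pilot it.

Your needle is on a syringe and carries no current, so it will not coagulate itself to the tissue. Inject as usual: enter obliquely, set the depth from your ultrasound measurements, deliver slowly and apply gentle swab pressure after withdrawing. Check that the puncture is dry before closing.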